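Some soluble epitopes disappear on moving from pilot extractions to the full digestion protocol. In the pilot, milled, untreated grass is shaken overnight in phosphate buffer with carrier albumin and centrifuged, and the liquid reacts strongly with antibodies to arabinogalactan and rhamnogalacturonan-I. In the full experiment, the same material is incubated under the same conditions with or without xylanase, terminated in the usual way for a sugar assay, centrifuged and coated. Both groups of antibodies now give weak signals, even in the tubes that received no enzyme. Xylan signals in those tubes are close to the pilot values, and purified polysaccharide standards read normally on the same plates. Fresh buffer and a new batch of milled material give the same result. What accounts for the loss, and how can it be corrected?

The termination step, presumably boiling, is the likely cause, since the enzyme-free tubes received it and the pilot did not. With untreated grass, even five minutes at 95°C can remove much of both signals.

- Most likely, these glycans are attached to plant proteins that precipitate on heating, perhaps helped by the albumin, leaving xylan soluble. Chill on ice, centrifuge cold, remove the ELISA aliquot, and boil only the sugar assay portion.
- Less likely, heating in near-neutral phosphate cleaves pectin into fragments that coat poorly. The same fix applies.

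To confirm, compare unheated extract with extract boiled before or after clarification, with and without albumin, spinning all before coating. Loss that depends on albumin or solids indicates coprecipitation or adsorption, while loss in every boiled sample suggests that the protein-linked glycans precipitate on their own or are damaged by heat.

Unboiled aliquots still contain active xylanase, so freeze them promptly and coat at 4°C. If xylan signals drift, use the boiled portion for those antibodies.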